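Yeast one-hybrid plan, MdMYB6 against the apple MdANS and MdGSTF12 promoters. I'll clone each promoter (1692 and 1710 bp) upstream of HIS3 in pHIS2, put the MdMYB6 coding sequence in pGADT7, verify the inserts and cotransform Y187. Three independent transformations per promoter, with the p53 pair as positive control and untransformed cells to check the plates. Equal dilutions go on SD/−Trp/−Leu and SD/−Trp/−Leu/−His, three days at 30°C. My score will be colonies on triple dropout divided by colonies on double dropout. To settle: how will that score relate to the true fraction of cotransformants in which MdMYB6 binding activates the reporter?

The score measures binding only if cells without MdMYB6 fail to grow without histidine. In pHIS2, the minimal promoter already leaks some HIS3, and roughly 1.7 kb of plant promoter adds many potential sites for yeast activators. The plates as described contain no 3-aminotriazole (3-AT), the competitive His3 inhibitor normally used to suppress this background.

Very little expression is needed to mislead. A visible colony of roughly a million cells takes about 20 doublings. At roughly two hours each, that is 40 of the available 72 hours, so even cells growing at a little over half speed will be counted. Basal HIS3 expression commonly supports such growth. Once it does, a further tenfold activation by MdMYB6 may enlarge colonies but cannot add any, because each plated cell makes at most one. Histidine carried over inside cells supports only a few divisions and is minor by comparison.

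Neither control detects this. Untransformed cells fail for lack of tryptophan and leucine regardless of HIS3 leakage, and the p53 pair shows only that a positive can grow. Independent transformations will reproduce the same background.

The score will therefore probably overestimate the true fraction, and could approach 1 for either promoter even if the true fraction is zero. Since cotransformants carry the same constructs, the ratio mostly reflects whether their expression clears a growth threshold, rather than identifying a subpopulation in which binding occurs.

Cotransform each promoter reporter with empty pGADT7 and titrate 3-AT on triple dropout, for example from 0 to 100 mM. Choose the lowest concentration that suppresses that control, separately for each promoter, then compare MdMYB6 with empty vector at equal cell densities. MdMYB6-dependent growth at that concentration supports binding, especially if mutating the candidate MYB sites abolishes it. If background persists at high 3-AT, use shorter promoter fragments.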